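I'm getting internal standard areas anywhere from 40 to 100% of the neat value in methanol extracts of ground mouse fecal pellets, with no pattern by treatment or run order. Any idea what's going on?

My best bet is ion suppression that differs between pellets. Feces vary widely in bile acids, lipids and salts, even within a treatment, and methanol brings plenty of these along. If you add the standard before extraction, variable binding to the solids comes next. Less likely are volume errors from evaporation, pipetting methanol or incomplete redissolving.

To tell them apart, take three low and three high extracts and inject each as it is, diluted fivefold, and spiked with a known extra amount of standard. If the low ones catch up after correcting for dilution, and the spike adds less area than it does in solvent, it's suppression. Run everything at the dilution where they agree, and in future extract a fixed ratio, such as 20 mg of freeze-dried powder per mL. If dilution costs too much sensitivity, adjust the gradient or use solid phase extraction.

If the spike responds fully but the original area stays low, you're losing standard during preparation. Try 80% methanol and extract twice, prewet your tips and keep tubes capped. If simply reinjecting changes the area, check for bubbles or particles in the vial.

Your existing results may be fine for analytes with their own coeluting labeled standard, since the ratio corrects for suppression. Don't use one standard to correct peaks elsewhere in the gradient.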